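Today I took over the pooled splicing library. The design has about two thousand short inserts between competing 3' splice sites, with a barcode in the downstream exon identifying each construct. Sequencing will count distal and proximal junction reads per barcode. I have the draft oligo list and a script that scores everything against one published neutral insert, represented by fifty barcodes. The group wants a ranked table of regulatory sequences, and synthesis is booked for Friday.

First I must add unrelated control sequences, six to nine of them, all as long as the candidates. Fifty barcodes on one insert just measure that insert's effect fifty times. If its designers excluded only exonic enhancers and silencers, it could easily hold one of the hundreds of short intronic elements. The likely result is suppression of the intron-proximal acceptor. Subtracting that value would preserve my ranking but misplace zero, so real suppressors would be discarded and inert inserts called enhancers.

Before Friday, I will scan the old and new controls, in their cloned context, for both exonic classes and for conserved intronic elements. I need whole motif families, since a representative can miss a match. If I cannot get a catalog, I can build one from mammalian alignments by counting five- to seven-base words within 400 intronic bases on each side of internal exons. I would flag words conserved more often than their equal-length peers, using chi-squared with Bonferroni-corrected p below 0.001.

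Then I will transfect the pool three times and compute distal reads / (distal reads + proximal reads) per insert and replicate.

I want to see the controls plotted alone first. Any with a motif match and the predicted shift gets reclassified, with a note in the report. Any that strays without explanation stays visible, since passing the scan does not guarantee inactivity.

The script should use the remaining controls' average as zero. I can apply a t test at p below 0.01, allowing also for the number of inserts tested, and show each effect beside the spread among control sequences. Another column will record whether the call holds against the most suppressive remaining control. Merely equaling the published insert will never earn an inactive label.

I do not know that our insert is biased. Flanks, position and cell type all matter, and the panel will let me measure it here. My table will describe reporter activity only, leaving native function open.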